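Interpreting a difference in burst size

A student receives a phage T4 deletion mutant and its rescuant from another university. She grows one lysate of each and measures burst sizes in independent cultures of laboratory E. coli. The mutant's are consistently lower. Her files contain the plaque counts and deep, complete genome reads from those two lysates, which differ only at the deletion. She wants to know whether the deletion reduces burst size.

Most people would compare the mean burst sizes and credit the gap to the deletion, and here that is correct. The inference is unsafe when only the target has been checked, since donated partners may conceal a dozen or more protein-altering differences. Her reads, however, span both genomes and come from the very lysates assayed, so further sequencing is unnecessary.

She should calculate the difference in mean log burst size and its confidence interval, back-transform to a ratio, and report the deletion's effect, remembering that a deletion can also disturb neighbouring genes.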